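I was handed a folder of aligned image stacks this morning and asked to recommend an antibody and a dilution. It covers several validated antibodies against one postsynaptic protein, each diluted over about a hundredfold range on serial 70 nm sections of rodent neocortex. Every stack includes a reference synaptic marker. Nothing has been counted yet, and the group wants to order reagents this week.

My instinct is to find where the share of puncta at synapses peaks, assuming background swamps the weakest stains. But with normalized, size-filtered detection, that share tends to stay level while synapse counts fall about two- to eightfold. I could end up picking a meaningless bump and missing most synapses. I need density to choose the dilution and fraction to choose the antibody.

First I'll confirm that each stack has at least three consecutive sections and that the reference is validated for the relevant synapses.

Next I'll turn each channel into foreground probabilities, p = Φ((intensity − mean)/SD), with that image's own statistics. Φ is the standard normal cumulative distribution. I'll multiply probabilities over 0.2 × 0.2 µm and demand signal in two consecutive sections. Single-section detection can blur rankings, so it's only my fallback for sparse targets or bad alignment.

Then I'll combine candidate and reference probabilities, within 0.2 µm if they colocalize or 0.6 µm if they're adjacent. I'll start thresholding at 0.9, look over a small patch, and lock the cutoff.

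Dividing detected synapses by volume gives me density, and dividing them by candidate puncta gives me fraction. For each antibody I'll take a dilution that keeps density up, giving ground only for a substantial gain in fraction. I'll then order the antibodies by fraction and let density settle ties.

Before reporting, I'll look for densities far above 1 excitatory or 0.15 inhibitory synapses per µm³, which suggest nonspecific binding. Highly variable punctum volumes would point to clumping, and fractions above one to split puncta.

The evidence for flatness is slim and comes from mouse cortex, so I'll plot my own curves. I won't assume it extends to fixed intensity thresholds, poor antibodies or weaker stains. My recommendation should also say that fraction reflects real extrasynaptic protein and can't rule out cross-reactivity.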